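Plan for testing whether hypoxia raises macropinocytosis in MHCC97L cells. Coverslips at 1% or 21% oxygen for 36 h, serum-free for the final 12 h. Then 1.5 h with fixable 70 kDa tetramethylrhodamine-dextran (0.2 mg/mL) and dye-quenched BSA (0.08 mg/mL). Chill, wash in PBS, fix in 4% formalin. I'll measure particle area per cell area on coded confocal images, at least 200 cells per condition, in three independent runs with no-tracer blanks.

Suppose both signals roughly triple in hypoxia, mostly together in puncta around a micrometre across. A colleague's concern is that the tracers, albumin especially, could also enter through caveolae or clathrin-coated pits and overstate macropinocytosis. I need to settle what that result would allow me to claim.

Let's draw the carriers to scale. A caveola is roughly 70 nm across and a clathrin vesicle roughly 100 nm, while our puncta are about 1,000 nm. One punctum therefore has the volume of a thousand or more small vesicles. Those vesicles do feed larger endosomes, so size alone isn't proof, and albumin can bind receptors and become concentrated along the way. If we had only BSA, our colleague would have a strong point.

But we also have 70 kDa dextran, which enters mainly with bulk fluid and favours large carriers. An albumin receptor wouldn't triple that signal. For small vesicles to explain it, suppose they supplied a generous fifth of the baseline dextran signal. They would have to increase about elevenfold to triple the total, while also reproducing the appearance of macropinosomes. That is much less likely than increased macropinocytosis. A steady contribution from those routes would actually shrink our fold change.

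We should also ask whether the BSA signal rises because lysosomes become more active, since it only lights up after cleavage. That could contribute, but dextran needs no cleavage and rises just as much. Finding both in the same puncta fits the simple reading that more fluid and protein are taken in and reach degradative compartments within our 90 minutes.

So we can claim that hypoxia increases macropinocytic uptake in serum-starved MHCC97L cells, with a roughly threefold rise in dextran-positive area per cell area and a matching rise in the signal from degraded albumin. We should use dextran as the uptake measure and keep the threefold figure attached to that area index, without claiming that every albumin molecule took this route. Suppression by EIPA would add conventional support, but your colleague's concern doesn't change the reading.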